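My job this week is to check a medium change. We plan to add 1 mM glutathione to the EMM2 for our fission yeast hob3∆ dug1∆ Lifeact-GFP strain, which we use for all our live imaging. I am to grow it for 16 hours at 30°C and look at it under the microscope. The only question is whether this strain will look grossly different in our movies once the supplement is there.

I should put the tagged strain itself side by side with and without glutathione, using identical microscope settings. Looking only at these cells would mislead me if I were asking whether glutathione corrects the mutant's width, because untagged hob3∆ dug1∆ cells narrow to about normal while tagged ones show no visible change. But we only care how our movie strain looks, and nothing untagged cells do can alter that answer. I will compare the two tagged cultures and, if they look alike, report no gross change in this strain's appearance.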